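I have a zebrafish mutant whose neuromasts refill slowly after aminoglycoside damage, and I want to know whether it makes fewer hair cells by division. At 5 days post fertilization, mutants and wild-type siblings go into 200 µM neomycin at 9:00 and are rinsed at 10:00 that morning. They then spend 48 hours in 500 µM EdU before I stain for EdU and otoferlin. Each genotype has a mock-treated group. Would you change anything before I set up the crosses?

Your schedule is suitable as written. EdU begun at washout can miss regeneration when damage is prolonged, as with a full day of gentamicin, probably because precursors copy their DNA before the drug comes off. Your larvae are in neomycin for just one hour. Proliferation peaks roughly 12 to 21 hours after such an injury, well inside your EdU incubation.

Go ahead, and fix a few larvae from every group shortly after rinsing to count surviving hair cells. At 48 hours, take confocal stacks of the same named neuromasts in each fish, count cells positive for both EdU and otoferlin, and calculate one average per larva. Make sure neomycin raises that average in wild types, then compare the genotypes.

Record undamaged hair cell numbers as well, because a mutant with small neuromasts will tend to rebuild small ones. If it does have fewer labeled hair cells, add an earlier fixation and a cleaved caspase-3 stain to see whether new cells are being made and then lost.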